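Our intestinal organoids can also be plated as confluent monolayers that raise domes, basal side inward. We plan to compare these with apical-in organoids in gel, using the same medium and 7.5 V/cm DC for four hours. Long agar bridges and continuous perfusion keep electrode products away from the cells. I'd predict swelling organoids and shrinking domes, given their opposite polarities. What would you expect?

Electrode toxicity would be most people's first thought, but your bridges and perfusion deal with it. What catches my attention is that the preparations differ in attachment as well as orientation. When only one structure is tied to material that the stimulus can set in motion, opposite responses can arise from identical transport.

Your organoids should swell. Your domes may well shrink, but that could come from the monolayer migrating in the field, and would falsely seem to confirm your polarity argument. Kidney domes deflate in this way, probably because their edges fail mechanically.

Once migration is arrested, kidney domes inflate just as cysts do. The field thus appears to move fluid inward whichever side faces the lumen. That rests on one cell line and one inhibitor, so my expectation that your domes will swell when stationary needs testing.

Measure migration in flat intestinal sheets, then adjust the PI3K inhibitor LY294002 to cancel any you find, taking 25 µM as a first guess. Add it an hour early and keep it in the perfusate. Include treated and untreated cultures under both field and sham conditions. Image the sheet around each dome, set a movement threshold from the shams without seeing the volumes, and test your prediction only on domes below it.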